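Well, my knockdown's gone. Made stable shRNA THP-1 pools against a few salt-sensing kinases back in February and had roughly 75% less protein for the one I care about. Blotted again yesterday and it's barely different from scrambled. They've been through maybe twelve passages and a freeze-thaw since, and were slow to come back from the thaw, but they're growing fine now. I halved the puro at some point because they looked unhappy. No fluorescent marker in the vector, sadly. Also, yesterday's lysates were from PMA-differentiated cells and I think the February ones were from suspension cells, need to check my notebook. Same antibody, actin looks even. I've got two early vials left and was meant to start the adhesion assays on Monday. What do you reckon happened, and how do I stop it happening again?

Your pool has probably been overtaken by cells with weak or silenced shRNA expression, helped by the rough thaw and lower puro. PMA could also be changing the kinase level or hairpin expression, so rule that out first.

Blot current knockdown and scrambled cells with and without PMA, adding February lysate if any survives. Thaw one early vial today into 20% serum, restoring full puro after two or three days of recovery.

- If knockdown is missing in both states, the pool has drifted, so use the early cells. More puro rarely fixes this, as resistance doesn't guarantee knockdown.
- If it disappears only with PMA, try another hairpin or CRISPR, validated in differentiated cells.
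- If the early cells have lost it too, transduce afresh with two independent hairpins, ideally inducible and with a sortable marker.

To prevent a repeat, freeze about ten vials from that thaw before touching the last one. Hold puro at the dose set by a kill curve, replace cultures after six to eight passages, and blot a spare well from each experiment. Check your other kinase pools too.

I'd push the adhesion assays back a week or two unless you confirm knockdown in the state you'll assay. Monday can still be a pilot with scrambled cells to settle seeding and washes.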